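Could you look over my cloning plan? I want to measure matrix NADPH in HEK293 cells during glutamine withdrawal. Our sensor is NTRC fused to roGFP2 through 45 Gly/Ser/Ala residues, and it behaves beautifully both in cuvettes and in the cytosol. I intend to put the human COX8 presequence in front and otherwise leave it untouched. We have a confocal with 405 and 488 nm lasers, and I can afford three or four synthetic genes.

Make your main construct with a 30-residue linker. The 45-residue sensor tends to remain cytosolic even with a presequence, whereas the shorter one reaches mitochondria with its NADPH response intact.

1. Order COX8 presequence, NTRC with both catalytic domains, 30 Gly/Ser/Ala residues and roGFP2, in that order. Order your planned version too. I would not spend the budget on stronger presequences or new linker compositions yet.
2. Image both with a mitochondrial marker. The evidence is qualitative and does not separate length from exact linker sequence, so this check matters. Add protease protection if you need proof of matrix localization.
3. Give your chosen variant an inactive partner with the same linker and all four active-site cysteines changed to serines.
4. Test the purified dimer with NADPH, then perturb NADPH supply in cells. Dithiothreitol and peroxide affect even the inactive sensor, so they cannot prove sensing.
5. Calibrate the 405/488 ratio by full reduction and oxidation in the mitochondria. Include time-matched cells that keep their glutamine, because nutrient-poor imaging buffer alone can push the signal toward oxidation.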